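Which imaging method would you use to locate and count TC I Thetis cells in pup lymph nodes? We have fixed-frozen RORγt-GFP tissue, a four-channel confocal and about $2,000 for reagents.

I'd use immunofluorescence on your confocal, staining for GFP, MHCII and NCAM1 with DAPI as the fourth channel. Score TC I as MHCII-bright cells with a rim of NCAM1. You need both because dendritic cells and B cells express MHCII, and nerves and some stroma carry NCAM1. Record GFP but don't require it, since TC I express so little RORγt that you could miss up to about half.

Try chicken anti-GFP, rat anti-MHCII (clone M5/114) and a goat antibody against mouse NCAM1, with cross-adsorbed donkey secondaries in Alexa Fluor 488, 647 and 568, respectively. Small sizes should fit your budget. Cut 20 µm sections, block for an hour in 5% donkey serum with 0.3% Triton X-100, and stain overnight at 4°C, starting around 1:500 for GFP and 1:100 for the others.

This is a flow definition for two-week-old mesenteric nodes, so check it in your tissue. On a few sections, replace MHCII with rat anti-Aire (clone 5H12). Punctate nuclear Aire in GFP− NCAM1+ cells supports their identity. Pilot this with thymus as your Aire positive control, plus a reporter-negative node and a secondary-only slide. If Aire is weak even in thymus, suspect overfixation and try gentle citrate retrieval.

Tile whole sections at 20x, then confirm candidates at 40x or 63x with 1 µm z-steps so you can tell a membrane rim from a passing nerve. Expect only a few cells per section at best. Sample every third section from a random start in four or five pups, count blind in QuPath or Fiji, and report total, GFP+ and GFP− TC I per volume imaged. Staining neighboring sections for B220 and CD3 will place them relative to follicles and the T cell zone.

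If NCAM1 proves unreadable, use the Aire stain and swap NCAM1 for directly conjugated MHCII, added after the secondaries and a rat serum block. Report GFP+ Aire+ MHCII+ cells as reporter-positive TC I and III together, since both express Aire. RNAscope for Aire and Ncam1 is the fallback if the antibodies fail, though it could take your whole budget. For total numbers per node, flow cytometry with counting beads is much quicker if you can get fresh pups.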